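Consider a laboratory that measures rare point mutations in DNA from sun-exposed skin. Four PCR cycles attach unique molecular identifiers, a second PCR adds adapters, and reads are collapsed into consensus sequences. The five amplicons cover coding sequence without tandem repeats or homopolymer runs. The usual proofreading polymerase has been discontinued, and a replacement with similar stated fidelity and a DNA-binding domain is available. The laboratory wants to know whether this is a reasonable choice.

It is. Matching specifications would be insufficient for short tandem repeats, where strand slippage produces stutter. There, two proofreading enzymes with binding domains can differ about twofold, and a gap introduced during barcoding persists after consensus, so stutter has to be measured for each candidate.

These amplicons contain no repeats on which to slip. The errors that imitate point mutations are base substitutions, which fidelity does predict. Choose the replacement on its fidelity, confirm yield and substitution background with the usual wild-type control, and continue the assay.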